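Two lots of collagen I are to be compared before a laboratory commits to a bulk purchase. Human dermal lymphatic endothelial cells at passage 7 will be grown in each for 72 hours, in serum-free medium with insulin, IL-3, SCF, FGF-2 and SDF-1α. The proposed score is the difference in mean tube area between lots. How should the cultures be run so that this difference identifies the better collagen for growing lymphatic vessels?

Tube area from these cells depends heavily on the feed: the five factors alone yield mainly cords, with few tubes, and these appear to break down.

Write tube area as A = N × f, where N is total network area and f is the fraction that is hollow. Assume, for simplicity, that the lot affects N while the medium sets f. The score is then (N₁ − N₂) × f. With f small, even a real difference between lots shrinks toward zero. Counting cords would enlarge the score, but it would no longer measure vessels.

We must therefore raise f. Adding 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin from the first feed opens lumens within two to three days, regardless of our simplifying assumption.

Accordingly, cast both lots at 2.5 mg/mL with 2 million cells/mL. Feed factors plus drugs after 30 minutes, renew both at 48 hours, and fix at 72. Confirm hollowness in CD31 confocal cross-sections, and choose the lot by toluidine blue tube area at predetermined positions.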